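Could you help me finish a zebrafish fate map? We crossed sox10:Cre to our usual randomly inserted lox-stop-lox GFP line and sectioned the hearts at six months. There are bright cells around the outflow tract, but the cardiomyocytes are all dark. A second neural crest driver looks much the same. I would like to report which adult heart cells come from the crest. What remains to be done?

Cross your driver to a reporter with another insertion site and promoter. Both present maps depend on one transgene and share its blind spots. In postnatal mice, for example, CAG-CAT-EGFP can mark neighbouring cells yet miss olfactory receptor neurons with P0-Cre or Wnt1-Cre, although P0-Cre with ROSA26-lacZ marks some of those neurons. Results vary between laboratories and may not extend to fish, so test your own lines.

1. Recombine each reporter with an early ubiquitous Cre. At six months, divide labelled cardiomyocytes by all marker-positive cardiomyocytes. A value well below 100% makes your negative uninformative.
2. Confirm that each reporter also recombines when Cre acts at your drivers' stage.
3. Stain with antibodies, set thresholds on Cre-negative siblings, and count widely in each heart.
4. If the reporters disagree, sort dark cardiomyocytes for genomic PCR. A recombined allele indicates failed expression or detection, while an intact one cannot exclude Cre exposure.

Trust a negative only after the first two checks pass. Before attributing positives to crest, look for local Cre expression.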